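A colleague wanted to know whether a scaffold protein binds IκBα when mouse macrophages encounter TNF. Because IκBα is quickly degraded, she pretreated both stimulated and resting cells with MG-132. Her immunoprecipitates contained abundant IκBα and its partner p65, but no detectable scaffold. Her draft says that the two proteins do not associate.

That conclusion is premature. Blocking the proteasome can weaken a genuine interaction while making the bait and another partner easier to recover, so p65 cannot vouch for this negative. The effect is sparsely documented, and she should check it directly. She should choose a brief TNF exposure that leaves some IκBα without MG-132, using more cells if necessary. She should then compare resting and stimulated cells with and without the drug, dividing background-subtracted scaffold signal by precipitated IκBα. Meanwhile, her draft should say "undetected in proteasome-inhibited cells."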